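Does a challenge keep its first effect? The yeast Candida albicans declines during a day in fluconazole plus cyclosporin A, yet regrows by day three, for unknown reasons. A late count alone would miss the early killing.

Dividing lung cells kept in chromate for weeks can hold much less chromium than after one day, despite fresh doses. This too is unexplained. In both cases, a measurement after long exposure understates the initial response.

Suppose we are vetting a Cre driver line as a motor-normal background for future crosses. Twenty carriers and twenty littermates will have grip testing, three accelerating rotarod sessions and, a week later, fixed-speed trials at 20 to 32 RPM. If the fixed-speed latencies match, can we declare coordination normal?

The deciding measurement again follows earlier exposure, when a challenge may have lost its force. The pattern matches, though the mechanisms needn't.

| Subject | Exposure | Late reading |
|---|---|---|
| Yeast | Days of drugs | Little net killing |
| Lung cells | Weeks of chromate | Lower burden |
| Mice | Accelerating sessions | Smaller genotype gap |

Impaired carriers may catch up, probably by learning, so a flawed line could be approved. Even equal practice on a different protocol may hide a deficit at every speed.

Report "no detectable difference in rotarod-experienced mice; a compensated deficit cannot be excluded." Before approving the line, test naive littermates, or add an unfamiliar, rapidly reversing rod and repeat the fixed speeds at the same age.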